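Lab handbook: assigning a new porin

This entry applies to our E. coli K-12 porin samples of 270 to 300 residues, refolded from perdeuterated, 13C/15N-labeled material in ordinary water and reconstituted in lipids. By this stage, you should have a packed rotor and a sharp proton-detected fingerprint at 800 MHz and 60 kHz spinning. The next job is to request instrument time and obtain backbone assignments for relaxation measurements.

1. Request time for eight spectra, including one complete extra linking pair. This decision matters most. The standard six are (H)CANH, (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH. They associate carbons only through amide peaks, many of which overlap in a chain this long. Alone, they may leave three quarters of it unassigned, however sharp the fingerprint. Either pair below can roughly double coverage.

2. Acquire (H)CANH, then test the longer experiments briefly. Their sensitivity determines which pair you can afford.

3. If the signal permits, acquire the 4D (H)COCANH and (H)(CO)CACONH, considering nonuniform sampling to shorten them. They connect each amide to its own and its predecessor's CO/CA pair, so links rest on two carbons known to belong together.

4. Otherwise, acquire the 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH. These reveal the preceding and following nitrogen, so they need no carbon match.

5. Enter the experiments in the FLYA library so that it predicts the right peaks. Use ten runs, a population of 50, 15,000 iterations and tolerances of 0.07 ppm for protons and 0.4 ppm for heteronuclei.

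6. Accept shifts with at least 80% agreement. Count only stretches of two or more residues, each with at least two assigned backbone atoms, because isolated hits are weak evidence.

7. Recalculate with subsets of the peak lists. When coverage flattens, extend manually, since more spectra are likely to add little.

8. Inspect every automated stretch, preferably in the 4D data, because confident assignments can be wrong.

The expected gains rest on narrow experience with well-ordered material, and step 7 shows whether they hold for your porin. Neither pair is known to be more efficient per hour, and there is no established basis for dropping a standard spectrum. Neither restores signals lost to loop motion or incomplete back-exchange.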